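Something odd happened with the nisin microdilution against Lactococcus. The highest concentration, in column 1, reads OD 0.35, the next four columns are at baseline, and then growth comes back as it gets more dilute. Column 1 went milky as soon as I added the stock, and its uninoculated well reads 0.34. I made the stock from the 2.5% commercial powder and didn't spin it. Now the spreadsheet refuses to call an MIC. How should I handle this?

Your MIC is the concentration in column 5, provided the growth and sterility controls behaved. Column 1 reads 0.35 against its own blank of 0.34, so its corrected OD is 0.01, which means no growth. You therefore have five inhibited columns followed by growth, a normal result.

The milkiness is almost certainly insoluble material from the powder, which is mostly salt and usually contains milk solids. It appeared immediately and without cells, but the spreadsheet sees only a high reading and treats it as growth above the MIC.

To rescue this plate, subtract the matching uninoculated well from each concentration, keeping the raw values and noting the cloudiness. If only column 1 has its own blank, use the ordinary broth blank for the rest. If the spreadsheet can't do that, exclude column 1 and record why. For extra reassurance, plate 10 µL from that well and the growth control while they are fresh. Expect few or no colonies from column 1 and confluent growth from the control.

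For the next run, I would make these changes:

- Dissolve the powder in 0.02 M HCl, since nisin is most soluble and stable in acid. Using 40 mg/mL powder gives 1 mg/mL nisin.
- Spin at about 10,000 × g for 10 minutes and sterilise the supernatant through a low protein binding filter. Keep it in polypropylene to limit adsorption.
- Include an uninoculated row of the whole dilution series, because leftover protein can still precipitate in broth.
- If these are twofold dilutions, start fourfold lower. That should avoid the haze and put the MIC around column 3.

An MIC within one twofold dilution of today's counts as agreement. If it rises further, compare spun and unspun stock side by side to check for losses during clarification.

Before reporting the number, check whether your spreadsheet lists powder or actual nisin concentrations, because they differ fortyfold.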